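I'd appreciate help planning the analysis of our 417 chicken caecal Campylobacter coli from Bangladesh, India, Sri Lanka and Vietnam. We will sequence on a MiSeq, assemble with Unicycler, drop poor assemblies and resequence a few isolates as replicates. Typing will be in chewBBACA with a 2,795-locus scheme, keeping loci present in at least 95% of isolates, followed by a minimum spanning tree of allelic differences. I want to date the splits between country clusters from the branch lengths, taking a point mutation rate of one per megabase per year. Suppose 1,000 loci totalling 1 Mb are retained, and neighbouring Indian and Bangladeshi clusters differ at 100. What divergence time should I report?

Your calculation assumes that each changed allele records a point mutation. On that basis, two lineages each gaining one mutation per year would reach 100 differences in 50 years, or about 53 allowing for repeat hits at a locus.

Consider what a C. coli cell experiences, though. It lives in a crowded caecum, often beside other Campylobacter strains, and is naturally competent. Between rare copying errors, it takes up its neighbours' DNA and sometimes swaps a stretch into its chromosome. Within hours it can replace one or several loci, a change your clock would read as years. chewBBACA counts each replaced locus once, however many bases changed. That cushions the clustering against recombination, but the import still scores exactly as a mutation would.

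To be harmless for dating, imports would have to cause only a small minority of allele changes. In Campylobacter they can readily match or exceed mutation. As a rough illustration, if half of your 100 differences were imported, the same clock would give 25 years, and if 90 were, it would give five. Resequenced replicates would faithfully reproduce all of them.

The cell also keeps dividing on your plates, but a week or two of culture should change very few core loci, if any, which is negligible beside 100.

I would report a separation of 100 of 1,000 loci and give no divergence time from this tree. At your assumed rate, 50 years is probably too old, possibly severalfold. To get a date, align genomes within each closely related lineage, mask recombination with Gubbins or ClonalFrameML, and build a phylogeny from the remaining SNPs. Fit a dated tree if the sampling dates show temporal signal. Otherwise, divide the SNPs per unmasked megabase by twice your rate, and label the result as conditional on that rate.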